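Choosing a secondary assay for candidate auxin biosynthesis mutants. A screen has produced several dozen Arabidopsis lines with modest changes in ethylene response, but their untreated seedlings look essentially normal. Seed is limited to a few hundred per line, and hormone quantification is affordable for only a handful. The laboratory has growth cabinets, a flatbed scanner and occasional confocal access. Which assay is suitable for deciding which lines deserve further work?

I would use root growth on ACC with and without auxin rescue, since restoration by a little auxin points toward a supply defect. Grow 15 to 20 seedlings per treatment upright for three days in darkness on plain medium, 0.5 µM ACC, 10 nM IAA, and both together. Include wild type, wei8 and aux1, scan the plates, and prioritise lines whose ethylene response IAA restores.

Then give the plain plates four days in continuous light, still upright, and rescan for short, wandering roots or collapsed tips. This costs no seed and can expose an auxin shortage that routine growth hides. Check that wei8 is clearly affected first. Other weak mutants may not respond, so normal roots don't exclude a line.

For ambiguous lines, try low-dose kynurenine, around 1 µM, to reveal limited synthesis capacity. Hypocotyl elongation at 28 °C is better for shoot defects. Repeat the hits, and reserve confocal imaging and IAA measurements for the best five, grown under the conditions that best separate them from wild type.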